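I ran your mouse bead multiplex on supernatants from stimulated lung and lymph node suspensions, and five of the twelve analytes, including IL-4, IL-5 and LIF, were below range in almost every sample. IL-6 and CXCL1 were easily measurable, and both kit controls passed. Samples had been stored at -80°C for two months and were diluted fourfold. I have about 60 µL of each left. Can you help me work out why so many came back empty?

Most likely, the fourfold dilution pushed already scarce cytokines below range. IL-6 and CXCL1 are usually far more abundant, the passing controls argue against kit failure, and two months at -80°C is fine.

Rerun a few of your strongest samples undiluted before committing the rest. At 25 µL per well, you have enough for two wells each, so thaw once on ice and run singles. Add a lower standard, and spike standard into a spare sample, since poor recovery would reveal matrix interference. Check the original bead counts and low standards for those five analytes too.

If undiluted samples stay blank with good recovery, use a high-sensitivity assay for your priority cytokine. Next time, culture more cells in less medium, allow 48 to 72 hours for T cell cytokines, and include a PMA/ionomycin control.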